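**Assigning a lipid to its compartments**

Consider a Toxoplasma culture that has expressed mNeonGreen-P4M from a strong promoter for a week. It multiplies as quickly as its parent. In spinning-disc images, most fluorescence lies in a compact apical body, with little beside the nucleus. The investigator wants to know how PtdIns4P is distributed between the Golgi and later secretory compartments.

Integrating these signals would overstate the apical pool and understate the Golgi pool. P4M binds with nanomolar affinity, and at high expression it can produce the body it marks, an aggregate of unusually small vesicles loaded with dense granule proteins. After a week, expect most expressing vacuoles to be affected despite normal multiplication.

The essential control is to stain the cargo protein GRA3 in both the culture and its probe-free parent. Classify at least 50 vacuoles per sample, in each of three replicates, as having dispersed, clustered or absent granules. Clusters are normally rare, so a clear excess points to the probe. A non-binding mutant should resemble the parent. An induced body also overlaps strongly with GRA3 and poorly with the trans-Golgi marker TgSORTLR.

Native pools are mapped with less probe or a weaker one, such as GOLPH3. Rank cells by total brightness and retain the range with parental granule staining. Such images support Golgi and post-Golgi pools, although they do not establish how much lipid each holds.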